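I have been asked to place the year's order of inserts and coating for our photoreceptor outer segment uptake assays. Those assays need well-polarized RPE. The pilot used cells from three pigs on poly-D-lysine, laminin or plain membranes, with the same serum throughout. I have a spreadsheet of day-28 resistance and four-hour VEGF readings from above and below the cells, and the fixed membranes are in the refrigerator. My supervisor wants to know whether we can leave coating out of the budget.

This purchase depends on whether plain membranes polarize the cells as well as coated ones do, and my spreadsheet cannot settle that. With so brief a collection, a coated culture can show no basal VEGF preference, or even an apical one, while its cells are correctly oriented. I could end up cutting something useful. The coating might hold back VEGF, though that explanation is untested.

The fixed membranes give me a direct check. I will cryoprotect them, cut 10 µm cross-sections, and stain nuclei and BEST1, which should be basolateral. At about 63×, I will measure fluorescence per unit signal area on each side. My index is the basolateral figure divided by the apical figure, and I am looking for values above one.

I will order whichever surface has the best mean across pigs, once ZO-1 and actin confirm a sound epithelium. If the differences sit within pig-to-pig variation, I will choose on resistance, morphology and culture success. Coating leaves the budget only if plain membranes hold up on those terms.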